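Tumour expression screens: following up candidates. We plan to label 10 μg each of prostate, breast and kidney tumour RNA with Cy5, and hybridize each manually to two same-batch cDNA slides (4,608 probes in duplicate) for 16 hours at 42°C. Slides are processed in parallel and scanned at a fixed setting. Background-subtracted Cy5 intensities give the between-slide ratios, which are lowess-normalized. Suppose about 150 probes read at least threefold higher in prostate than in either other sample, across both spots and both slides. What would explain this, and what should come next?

Let's follow a transcript from the tumour to the scanner. Between excision and freezing, its cell is short of oxygen and may induce stress genes, while some RNA decays. Unequal handling could therefore produce a few candidates. To explain most of 150, it would need to be substantially different for the prostate sample, and we would expect poor RNA integrity or a list dominated by genes such as FOS and JUN. Ordinary differences between these tissues are a much likelier source.

Our transcript then becomes Cy5-labelled cDNA, spends 16 hours finding its probe, and is washed and dried. On the dry slide, Cy5 is vulnerable to ozone and light, and we have no second channel to correct for fading or uneven hybridization. But parallel processing limits differences in exposure, and lowess removes overall and intensity-dependent shifts. A remaining artefact would have to favour the same probes threefold on both prostate slides against all four others. Local blemishes and variation within a print batch are unlikely to do that, and 150 probes are only about 3% of the array, too few to upset normalization.

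Finally, we should ask whose transcript it was. Each specimen contains stroma and benign epithelium as well as cancer, and prostate cells retain a strong secretory programme. That can easily give threefold differences. It leaves the measurement valid, but means that higher in prostate tumour need not mean caused by malignancy.

We should read most of these probes as real differences in transcript abundance among the three samples, with many reflecting prostate lineage. Next we check that the prostate signals sit well above background, sequence-verify the leading clones, collapse redundant probes, and confirm candidates by RT-qPCR. Known prostate genes such as KLK3, if printed, provide positive controls. We then test independent tumours alongside normal prostate, using tissue staining to establish which cells express the best candidates.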